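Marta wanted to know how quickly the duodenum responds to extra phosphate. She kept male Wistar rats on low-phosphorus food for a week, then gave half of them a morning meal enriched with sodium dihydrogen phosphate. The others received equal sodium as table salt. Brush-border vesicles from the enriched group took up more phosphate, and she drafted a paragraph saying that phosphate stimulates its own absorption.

That conclusion is premature. Her supplement also made the meal acidic, and table salt controls only for sodium. Such increases have not reappeared with pH-matched food, although the evidence is limited, findings vary between labs, and acidity remains an unproven cause.

She should mix dibasic and monobasic phosphate, roughly 3:2 by moles, and adjust until water slurries of the enriched and control foods both read pH 7.2. She should then test these alongside her original recipe, with cations balanced. A rise with both enriched meals supports phosphate. A rise with only the original implicates its formulation.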